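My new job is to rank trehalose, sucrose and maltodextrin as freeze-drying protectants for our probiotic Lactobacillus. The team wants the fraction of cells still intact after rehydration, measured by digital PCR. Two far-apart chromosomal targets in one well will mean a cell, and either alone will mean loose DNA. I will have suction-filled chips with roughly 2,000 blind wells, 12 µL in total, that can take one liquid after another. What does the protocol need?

The ranking has to reflect damage from drying, so I must avoid adding damage during setup. My habit would be to pipette cells into master mix. But PCR reagents lyse Neisseria gonorrhoeae, presumably through their alkalinity. A thick-walled Lactobacillus may shrug them off, yet I can't count on that just after freeze-drying.

If weakened cells burst in the tube, their DNA could disperse over the chip and turn doubles into singles. Worse, the loss might differ among protectants and reorder them. Adding cells last would only trim the exposure. These chips let me postpone it until the cells are in their wells, so I'll adapt the gonococcal recipe:

1. I'll rehydrate all powders identically and dilute in fresh medium to about 100 cells per µL, going by the count before drying. I'll check with control DNA that the medium and protectants allow amplification.
2. I'll pull in 2.5 µL of suspension on its own.
3. Next comes 8 µL of reagents, made from 5 µL of 2x master mix with primers, probes, BSA, Tween-20 and additional polymerase.
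4. Oil follows straight away, then 10 minutes at 95°C and cycling. I'll compare a fresh culture with its plate count to confirm that heating opens this organism.
5. Each formulation gets a supernatant control, spun at 1,000 × g for 15 minutes and checked for leftover cells, to show the free-DNA pattern.
6. I'll correct double positives for chance pairing, occupancy and dilution, then divide the count after drying by the count before.

Whether this actually improves on a speedy premix is something I'll have to see. I'll split one rehydrated suspension per protectant and run both orders in replicate at matched input, watching for fewer doubles or more singles in the premixed runs. For the ranking itself, I'll load cells first.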